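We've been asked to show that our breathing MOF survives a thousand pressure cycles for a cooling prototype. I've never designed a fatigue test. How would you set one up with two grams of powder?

I'd cycle one sample under the prototype's conditions and track its transition heat against an uncycled control. Agree on the pass mark first, for example 90% of the reversible heat retained, with both switching pressures still inside the operating range.

Activate and mix the batch, then allocate 300 mg to baseline measurements, 300 mg to a sealed control, 500 mg each to the main run and a repeat, and 400 mg to a static hold at peak pressure in the same medium. That hold separates ageing from fatigue. Start with triplicate DSC to establish scatter, plus powder diffraction, TGA, a sorption isotherm and SEM.

For gas-driven breathing, use a small, suitably rated cell with fine frits, two timed solenoid valves, a relief valve and dry working gas. For mechanical switching, use an automated pump with sealed powder or a fluid too bulky to enter the pores. Near a kilobar, even nitrogen may lastingly shift the transition and deactivate powder within hours. This depends on the framework and gas, so if the prototype uses gas at such pressures, check a little of the static sample by DSC and diffraction after a day, before you start cycling. Either way, shield the rig and check that it is rated for cyclic service. Overshoot both transitions by about 20% in pressure, and log pressure and sample temperature throughout, since the temperature spike gives you a health check on every cycle. Dwell until that spike decays. At five minutes per cycle, you need about three and a half days.

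Remove 20 mg under dry conditions after 1, 10, 100, 300 and 1,000 cycles for DSC and diffraction, and repeat the full set at the end. If the transition is inaccessible by ordinary DSC, track the isotherm step instead. Cycling inside a pressure calorimeter avoids this handling, if you can book one for long enough.

An early change that levels off usually reflects crystals cracking or the bed settling, while a continuing decline is more serious. Reactivate a portion before calling it fatigue, because trapped guests can mimic damage. Run fifty cycles on an inert powder first to find leaks and measure the compression heating background. If the prototype will use pellets or binder, make your repeat in that form.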